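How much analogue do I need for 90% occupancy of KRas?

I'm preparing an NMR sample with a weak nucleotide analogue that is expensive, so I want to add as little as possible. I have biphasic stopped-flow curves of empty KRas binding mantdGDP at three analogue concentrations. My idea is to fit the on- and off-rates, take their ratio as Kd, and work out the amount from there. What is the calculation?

Best answer: First run an equally long, analogue-free trace on that batch. Some KRas appears to convert slowly from a non-binding form. Counting this as analogue release should make Kd too small, leaving your sample underloaded, although that bias is only predicted.

Test the trace against a numerical one-step binding fit. If additional slow signal appears, include non-binding ⇌ competent exchange alongside both binding reactions, and fit all four curves with common parameters. Take Kd = koff/kon from that fit. For 90% occupancy, total analogue = 0.9 × total protein + 9 × Kd.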